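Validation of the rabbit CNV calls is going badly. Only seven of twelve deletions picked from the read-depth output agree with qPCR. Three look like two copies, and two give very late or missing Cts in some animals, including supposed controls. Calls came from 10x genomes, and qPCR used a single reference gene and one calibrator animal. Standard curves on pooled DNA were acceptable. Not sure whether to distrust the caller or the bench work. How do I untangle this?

I'd suspect both, for different loci. The three two-copy results may be false calls, while the late or missing Cts may be real homozygous deletions. Your controls could carry those too, since not being called at 10x doesn't prove an animal has two copies.

Before more bench work, view all twelve loci in IGV with the primer positions marked, including the controls and calibrator if sequenced. A real deletion should show half or zero depth relative to its flanks, usually with split reads or widely spaced pairs, and no convincing heterozygous SNPs inside.

For the two erratic loci, no reads in the failing animals means zero copies, and the qPCR is right. If females fail and males amplify, suspect Y sequence, which a male-derived assembly can misplace on the X or an autosome. Normalised female depth below about 30% of male depth there supports this, though mismapped reads can push true Y higher. Confirm by PCR in more animals of each sex, and drop Y loci from your deletion calls. Normal depth with variants under a primer means allele dropout, so move the primers. Pooled standard curves would hide any of these problems, because the other animals supply good template. If the reference gene is also late, suspect the DNA and try a 1:10 dilution to reveal inhibition.

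For the three two-copy loci, low mapping quality, extreme GC or assembly gaps without breakpoint evidence point to the caller, particularly for calls of only a few kilobases. Requiring support from Delly or Manta will remove many of these. If the deletion looks convincing, the amplicon may lie outside its true boundaries or also amplify a paralogue, so redesign in unique, central sequence. Also check the calibrator, because if it has one copy, other carriers read as two and normal animals as four.

For the rerun, use triplicates with 10 to 20 ng DNA, two autosomal reference loci and two or three calibrators shown to have two copies. Include one of your seven successes as a positive control.

Where you can locate breakpoints, PCR across the deletion and Sanger sequencing give the clearest verdict, and adding an internal primer turns that into a cheap genotyping assay. Use digital PCR for any whose breakpoints are buried in repeats.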